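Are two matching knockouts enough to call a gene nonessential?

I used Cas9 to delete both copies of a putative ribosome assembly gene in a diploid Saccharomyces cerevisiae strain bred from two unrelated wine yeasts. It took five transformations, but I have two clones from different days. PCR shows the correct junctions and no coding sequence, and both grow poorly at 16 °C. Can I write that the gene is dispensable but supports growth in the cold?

Not yet. Editing can cause loss of heterozygosity (LOH) over most of a chromosome, and if only such cells survive the deletion, every independent clone will have it. Your PCR would look the same, while thousands of newly homozygous variants could explain both survival and cold sensitivity. How often this happens is unclear, so check your own strains.

1. Sequence the immediate parent, both nulls, single-allele deletions and other edits made with your protocol.
2. At the parent's heterozygous sites, plot alternate reads / total reads along every chromosome. Runs shifting from 0.5 to 0 or 1 mark LOH. Look closely beside the gene.
3. Calculate 2 × window depth / median nuclear depth in 500-base windows. Copy-neutral LOH still gives two copies.
4. Compare the tracts. Equally frequent LOH in controls implicates editing, whereas LOH only in nulls, especially with one shared haplotype, suggests selection.

If the nulls otherwise match the parent, call the gene dispensable under your conditions. If both carry large LOH, claim viability only in that altered background. An add-back can test the cold phenotype there, but essentiality needs a shutoff experiment in verified heterozygous cells, with survivors sequenced.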